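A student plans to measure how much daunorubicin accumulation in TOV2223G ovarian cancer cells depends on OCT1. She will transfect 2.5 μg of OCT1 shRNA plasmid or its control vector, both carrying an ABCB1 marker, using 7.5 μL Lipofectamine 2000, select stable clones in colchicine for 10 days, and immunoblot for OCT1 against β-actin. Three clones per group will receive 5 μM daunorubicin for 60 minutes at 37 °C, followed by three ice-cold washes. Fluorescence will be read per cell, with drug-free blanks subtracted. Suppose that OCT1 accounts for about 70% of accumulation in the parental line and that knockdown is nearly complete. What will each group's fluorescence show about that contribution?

Both groups will probably be dim, far below the parental line, and the difference between them will not be a reliable measure of OCT1's 70% contribution.

The cause is the selection marker. ABCB1 encodes P-glycoprotein, and the clones survive colchicine because they pump it out. Daunorubicin is also an excellent substrate, so both groups will export it throughout the 60 minutes at 37 °C.

Sharing a marker often makes its effect cancel, and with identical, unsaturated pumping, the knockdown could still read about 30% of the control. Here, however, efflux removes much of the signal being compared, and each clone will express a different amount of pump, depending on copy number and integration site. With three clones per group, that variation could mask or mimic the OCT1 effect. The immunoblot would show good knockdown without revealing any of this.

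She should remake the lines with a marker that is not a transporter, such as puromycin resistance, and confirm that the controls accumulate drug like the parental cells. Knockdown should then leave roughly 30% of control fluorescence.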